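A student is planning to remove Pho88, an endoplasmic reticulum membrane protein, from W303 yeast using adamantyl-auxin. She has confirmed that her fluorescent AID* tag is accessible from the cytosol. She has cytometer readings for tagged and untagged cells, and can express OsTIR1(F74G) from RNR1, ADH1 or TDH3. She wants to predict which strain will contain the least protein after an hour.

Let protein be made at rate s, diluted by growth at rate μ and degraded at rate k. Then dP/dt = s − (μ + k)P, which settles at s/(μ + k).

It seems that more receptor, R, should raise k. However, one receptor must hold both target and ubiquitin ligase. With independent binding and receptor in excess, bridges scale as R/[(K₁ + R)(K₂ + R)], where K₁ and K₂ are dissociation constants. This rises, peaks and then falls as the partners occupy separate receptors. That mechanism is unproven, but the practical behaviour fits: ADH1 suffices, while TDH3 can leave more target. Extra receptor can also raise degradation without auxin.

Fluorescence F is background B plus a term proportional to P. The fraction remaining is therefore (F(t) − B)/(F(0) − B), and basal loss is 1 − (F(0) − B)/(N − B), with N from tagged, receptor-free cells.

She should choose ADH1, add 0.5 µM adamantyl-auxin and compare both quantities across promoters, since the penalty varies. Over 95% loss within an hour is achievable around the 80th to 90th abundance percentile, but top-ranking proteins clear more slowly.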